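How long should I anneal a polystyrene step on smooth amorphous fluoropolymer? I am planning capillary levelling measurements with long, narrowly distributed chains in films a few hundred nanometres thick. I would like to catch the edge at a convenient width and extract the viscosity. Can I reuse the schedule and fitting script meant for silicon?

Both need changing, because polystyrene slips on that surface even in very slow flow. On Teflon AF at 120–160 °C, the slip length b plateaus near 350 nm from about 100 kg/mol up to 373 kg/mol. Plan with that figure, since dewetting values can be a hundred times larger.

First try dividing your silicon time by 1 + 3b/h₀, where h₀ is the base thickness plus half the step height. This shallow-step approximation predicts about sixfold faster levelling at 200 nm.

The analysis matters more. Theory predicts that your unchanged script would return a viscosity severalfold too low, and freeing both viscosity and slip will not reliably separate them. Anneal an identical film on uncoated silicon alongside, and fit it with b = 0 to obtain v, the surface tension divided by viscosity. Then fix v and the measured thicknesses in

∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³]

and fit only b on the fluoropolymer. Check that late profiles collapse against x/t^(1/4), then report b together with the viscosity from silicon.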